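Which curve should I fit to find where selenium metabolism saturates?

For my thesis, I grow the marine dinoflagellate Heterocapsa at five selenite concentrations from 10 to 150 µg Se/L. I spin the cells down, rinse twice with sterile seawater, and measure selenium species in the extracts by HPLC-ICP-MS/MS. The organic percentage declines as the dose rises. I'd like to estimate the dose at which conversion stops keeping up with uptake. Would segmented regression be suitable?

Possibly, but that decline could appear without any saturation. Higher doses can leave more selenite on the outside of the cells, and seawater rinses may not dislodge it. Your breakpoint could then reflect surface binding.

Repeat the series with phosphate in all three of its washes. Use ice-cold 0.6 M NaCl, 2.4 mM NaHCO₃ and 25 mM sodium phosphate, pH 7.5. For each wash, resuspend the pellet, spin for 10 minutes at 3,800 × g and 4 °C, and draw off the supernatant. Then snap-freeze. Phosphate takes off more selenite than salt alone, with little effect on organic selenium.

This hasn't been established across species or doses, so start with your highest dose. Give portions of one culture one, two or three washes, with or without phosphate, and judge by the cell extracts, since a clean rinse can hide bound selenite. Per cell, selenite should flatten out while organic peaks persist. If both shrink, check for leakage or cell loss.

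Fit your curve to the new data, calling the residual peak putative, wash-resistant selenite.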